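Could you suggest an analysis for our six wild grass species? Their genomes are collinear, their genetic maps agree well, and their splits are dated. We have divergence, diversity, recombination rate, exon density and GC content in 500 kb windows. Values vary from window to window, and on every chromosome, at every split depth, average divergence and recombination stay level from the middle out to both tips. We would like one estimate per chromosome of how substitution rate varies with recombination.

Use all your windows and fit each chromosome whole.

I would advise otherwise if the tips both recombined heavily and pulled ahead in divergence at deeper splits. Even a small excess there can conceal a negative interior relationship, and the middle half then needs its own analysis. Your profiles stay level to the tips, so cutting them off would only cost you data.

1. Keep the plots of divergence by position, ordered by split depth, for your report. They justify using whole chromosomes.

2. For every species pair, calculate the covariance across windows between divergence, d, and recombination rate, r. Avoid converting it to a correlation, whose denominator grows as the species separate.

3. Regress those covariances on split time, T. Since Cov(d, r) ≈ Cov(ancestral diversity, r) + 2T·Cov(k, r), where k is substitution rate, half the slope is the estimate you want. Linked selection tends to make the first term positive, but that term does not accumulate.

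4. Calculate the covariance of diversity with recombination in each living grass. If the change across split times far exceeds these values, larger ancestral populations are unlikely to explain it.

5. Run the same analysis on exon density, expecting a growing negative covariance under constraint. Then test whether the recombination trend survives adjustment for exon density and GC content.

6. Bootstrap genomic blocks, using an identical draw for every pair in each replicate. Pairs that span one ancestral node carry nearly the same information.

An upward slope indicates faster substitution with more recombination, as GC-biased gene conversion or more efficient positive selection could produce. A downward slope fits more efficient purifying selection. Variation in mutation rate could contribute to either. Different groups have reached different answers here, so check the sign and its interval on each chromosome before claiming a general pattern.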